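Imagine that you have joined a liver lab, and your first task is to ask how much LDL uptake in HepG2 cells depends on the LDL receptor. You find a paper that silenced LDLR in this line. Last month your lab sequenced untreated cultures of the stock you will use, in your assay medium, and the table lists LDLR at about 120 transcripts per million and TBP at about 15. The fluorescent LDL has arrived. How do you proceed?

Whenever you borrow a cell line from a paper, ask whether the target is actually there. Knockdowns do get reported in cells with almost none of the transcript, and repeating one usually buys you either no effect or an off-target one. If the paper were all you had, you would look up control samples from unrelated RNA-seq studies, divide your gene by the protein-coding total and multiply by a million. Values that kept falling below about one would send you looking for other cells.

But look at what you already know. TBP is a modestly expressed housekeeping gene, and LDLR sits well above it, in your own stock and your own medium. That answers the question more directly than anyone else's data could. So you keep HepG2 and run the ordinary experiment.

First, choose at least two siRNAs against different parts of the LDLR message, along with a non-targeting control. Different siRNAs are unlikely to share the same accidental targets.

Second, transfect matched cultures, keeping the density, medium and siRNA concentration the same across groups. Check that the cells stay healthy.

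Third, measure the message after a day or two, and confirm that the protein has fallen by the time of your assay. Use an antibody validated on positive and negative lysates. Relative qPCR serves you perfectly well here, because the control that you set to one represents a substantial amount of RNA.

Fourth, add the fluorescent LDL for a fixed time, wash, and measure fluorescence per cell, subtracting the background from unlabelled cells. Repeat with independent transfections, and see whether the siRNAs agree.

Finally, put back a version of LDLR that the siRNA cannot recognize, with empty vector for comparison. If uptake drops when the protein goes and recovers when it returns, you have good grounds for assigning that part of the uptake to the receptor.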